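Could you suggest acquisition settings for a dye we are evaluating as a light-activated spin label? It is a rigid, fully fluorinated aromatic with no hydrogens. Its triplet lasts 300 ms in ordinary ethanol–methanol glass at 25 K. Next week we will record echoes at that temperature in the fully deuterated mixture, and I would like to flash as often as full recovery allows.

Allow for a longer-lived triplet. Your dye decays at only about 3 s⁻¹, so losing a solvent contribution near 1 s⁻¹ on deuteration would matter, although the dye itself is unchanged. Provisionally assume 420 ms. That is a guess for your material, since the evidence is sparse and concerns fullerene triplets.

Start at 0.3 Hz, scan the delay after the flash beyond 2.1 s, and fit the slow decay after the spins thermalize. Use that lifetime in f ≤ 1/(4.6τ) for about 1% carryover. Check that halving f leaves the lifetime and signal per shot unchanged.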